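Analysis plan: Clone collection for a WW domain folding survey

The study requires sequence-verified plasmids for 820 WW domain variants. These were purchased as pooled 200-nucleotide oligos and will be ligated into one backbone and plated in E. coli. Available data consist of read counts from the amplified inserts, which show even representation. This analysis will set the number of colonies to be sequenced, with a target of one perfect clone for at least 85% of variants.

We will first sequence plasmids from scraped plates whose colonies greatly outnumber the intended picks, retaining companion plates for picking. Insert counts provide only an optimistic limit, since cloning can leave around half the variants practically unreachable. Evidence is limited, so our plates will decide.

We will choose N picks so that 1 − (1 − u·p·q)^N, averaged over every variant, reaches 0.85. Here p is plated frequency, including zeros, while u and q are the clean-read and perfect-sequence rates of pilot clones. A lower plateau will trigger recloning or resynthesis, as deeper picking seldom rescues depleted variants.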